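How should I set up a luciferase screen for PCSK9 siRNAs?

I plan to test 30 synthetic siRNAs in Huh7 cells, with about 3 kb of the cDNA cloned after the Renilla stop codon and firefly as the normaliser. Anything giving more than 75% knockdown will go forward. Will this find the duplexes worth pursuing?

Best answer: In transiently transfected HEK293 cells, most shRNAs against HIV-1 Gag, Pol and Env score lower on 1.5–3 kb GFP reporter inserts than on short fragments, by about 15 percentage points on average. Good candidates can therefore fail, despite normalisation. Whether your siRNA assay does likewise is unknown, so check. Clone 500 bp covering three to five neighbouring, middling sites directly after Renilla, and compare both reporters in three controlled transfections. If knockdown improves beyond replicate variation, screen on 425–650 bp fragments. Otherwise, keep your construct. Choose finalists by endogenous PCSK9 knockdown.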